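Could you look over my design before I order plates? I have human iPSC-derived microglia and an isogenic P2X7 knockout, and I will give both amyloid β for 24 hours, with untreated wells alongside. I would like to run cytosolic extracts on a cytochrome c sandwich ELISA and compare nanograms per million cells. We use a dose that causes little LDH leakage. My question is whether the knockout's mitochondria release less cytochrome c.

Order enough plates for three fractions, and make the mitochondria your main readout. Microglia appear to send released cytochrome c out in microvesicles, and loading seems to depend on P2X7. Your parental cells could therefore release more yet retain less in their cytosol. An accurate cytosolic ELISA would then rank the lines backwards. Vesicles bud from intact cells, so low LDH offers no reassurance.

1. Keep the medium from all wells, including untreated ones. Centrifuge it at 800 × g for 10 minutes at 4°C, and combine the pelleted cells with the attached ones.
2. Centrifuge the supernatant at 10,000 × g, initially for 30 minutes. Keep the liquid as well as the vesicle pellet.
3. Lyse the pellet in a kit-compatible detergent so that the antibodies can reach its contents. Add a fixed amount of an external standard that you can assay separately to track handling losses.
4. Count the cells and fractionate them, using a digitonin concentration titrated for each genotype.
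5. Assay known cell equivalents of lysed mitochondria (M), cytosol (C) and vesicles (V), checking dilution linearity in each buffer. Divide M by a treatment-insensitive mitochondrial marker, such as COX IV, to get m.
6. For each genotype, calculate L = 100 × (1 − m_treated/m_untreated).
7. Report parental L minus knockout L in percentage points, with a confidence interval across independent differentiations, and display C and V beside it.

Then check the balance, since degradation or reduced synthesis also lowers M. If M + C + V holds steady, the treatment-induced change in (C + V)/(M + C + V) should order the genotypes as L does. If the total falls, test the saved liquid and call L net depletion.

The evidence for export is narrow and semiquantitative, so let V tell you whether it applies to your cells. Test that pellet for COX IV too, because mitochondria and apoptotic bodies can sediment there. If extracellular cytochrome c is negligible in all groups, C/(C + M) will serve.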